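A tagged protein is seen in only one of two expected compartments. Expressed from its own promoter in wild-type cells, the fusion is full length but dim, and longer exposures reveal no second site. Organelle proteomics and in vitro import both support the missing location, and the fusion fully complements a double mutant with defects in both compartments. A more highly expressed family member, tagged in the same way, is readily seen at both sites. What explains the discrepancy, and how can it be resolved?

The fusion most likely reaches both compartments, but the abundant relative may keep the second pool below the imaging limit in wild type. This can happen with plant organelle proteins, though its mechanism and generality are uncertain. Rescue, proteomics and import all support that pool, and the tag can evidently fluoresce there. Longer exposures raise autofluorescence along with signal.

Start by imaging the same fusion in the relative's single knockout beside wild type, with matched settings and a compartment marker in single optical sections. In plants, use protoplasts, since stable lines can be too dim. Add a strong-promoter version in wild type. Signal in both tests supports targeting, while overexpression alone could be mistargeting. Check whether the knockout induces your gene, and report each location with its conditions, since mutant signal doesn't measure the wild-type pool.

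Then purify the organelle from the complemented double mutant and blot for the tag, with protease protection and markers for contamination. A protected band, processed if a presequence is cleaved, would largely settle it.

To see the pool in wild type, try split GFP, with the large fragment targeted to the missing compartment and tandem small tags on your protein. This removes glare from the main site.

If sensitive methods still find nothing, the tag may be reducing import, or targeting may depend on cell type or condition. Compare tagged and untagged protein in the import assay, and sample the material used for proteomics. Rescue could also be indirect, through a metabolite moving between compartments, which you can test with a version confined to the visible site.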